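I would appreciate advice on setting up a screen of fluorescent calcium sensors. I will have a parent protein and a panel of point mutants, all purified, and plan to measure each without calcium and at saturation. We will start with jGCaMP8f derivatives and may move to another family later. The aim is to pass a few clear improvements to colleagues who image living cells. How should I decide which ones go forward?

Run in the customary magnesium-free buffer, your screen could label a valuable mutant a minor improvement. Cytosol contains magnesium, and magnesium increases jGCaMP8f's fluorescence in the absence of calcium while leaving its maximum unchanged. Expect only about a quarter of the range to survive in 2 mM MgCl₂. The L27A mutant behaves similarly, but F366H and F366A retain much more, so they pull away from the parent with little change in rank.

Here is how I would proceed.

First, make the screening buffer with 2 mM MgCl₂, alongside 50 mM HEPES, 100 mM KCl and 5 mM EGTA. Work at pH 7.5 and 20°C, and match every protein, including the parent, at 0.5–1 μM.

Next, take a reading, add saturating CaCl₂ at constant pH, and take another. The later reading over the earlier is the range on which to shortlist. Look at absolute saturated signal as well. F366H, for example, pays for its range with over half its brightness.

Then have your colleagues image the finalists, the parent and an established indicator in their own cells. Use a natural stimulus and 2–10 μM ionomycin, though not all cells respond to the latter. This stage is essential, since F366H's severalfold lead in HEK293T cells narrows in primary endothelial cells, where GCaMP6f beats it.

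The magnesium effect is known for those four purified proteins in that buffer. Its magnitude is not established at 37°C, pH 7.2, cytosolic free magnesium of 0.5–1 mM, or in other families. When you switch families, divide each protein into two portions in EGTA buffer at your target pH and temperature. Supply about 1 mM free Mg²⁺ to one and KCl of equal ionic strength to the other, then measure ranges in triplicate. This addresses range alone and won't explain differences in cells.

If every mutant-to-parent ratio stays within scatter, keep your shortlist. If any moves further, even without reordering the panel, shortlist with magnesium.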